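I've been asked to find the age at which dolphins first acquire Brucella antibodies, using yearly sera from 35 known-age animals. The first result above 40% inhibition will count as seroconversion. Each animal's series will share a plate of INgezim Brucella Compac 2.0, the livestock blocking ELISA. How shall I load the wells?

Everything hangs on one crossing of a line drawn for other species, in an assay that registers hindrance of any kind. When the background sits higher than the designers allowed for, samples can cross with no target present.

Here the background is probably nonspecific or cross-reactive blocking by dolphin serum. The livestock dilutions turn negatives positive, upwards of 20% at 1:5 and several percent at 1:10. A single such result in a youngster would date its exposure too early.

I'll therefore load 5 µL serum with 95 µL diluent, giving 1:20, and keep 40%. That should silence the false positives and retain the real ones, whereas 1:40 starts missing infected animals and could push my dates late. Since 1:20 is provisional, especially for early responses, I'll first titrate documented negatives and culture-confirmed positives from 1:5 to 1:40, then hold the verified dilution across every series.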